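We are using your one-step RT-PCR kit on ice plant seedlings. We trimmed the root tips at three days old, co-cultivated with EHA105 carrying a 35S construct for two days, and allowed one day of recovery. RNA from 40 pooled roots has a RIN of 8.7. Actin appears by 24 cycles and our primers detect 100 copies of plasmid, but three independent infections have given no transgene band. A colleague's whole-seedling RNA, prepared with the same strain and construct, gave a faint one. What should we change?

Harvest cotyledons instead of roots. In young ice plant seedlings, EHA105 gives transient expression mainly in cotyledons and little or none in roots, even cut ones. Whole seedlings probably dilute that signal, which would explain your colleague's faint band. Your RNA, actin and plasmid results suggest that the kit and primers are working.

1. Keep trimming at three days old, since wounding helps and week-old seedlings transform poorly. After the recovery day, cut off the cotyledons, blot and freeze immediately. Pool within your column's capacity, and extract hypocotyls and roots separately if you want to compare.
2. Treat your RNA and your colleague's with DNase and run them with and without reverse transcription, since a faint band could be Agrobacterium DNA. If your kit's enzymes are premixed, add the no-RT template after the hot-start step. An RT-dependent band confirms that the construct is expressed and detectable.
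3. If cotyledons are weak too, improve delivery. Use fresh bacteria at an OD600 of about 0.5 with 100 to 200 µM acetosyringone at pH 5.6, apply vacuum for five minutes, and co-cultivate at 22 °C.
4. If needed, harvest at two, three and five days after infection, and run 35 to 40 cycles with the kit's upper recommended RNA input.

The pattern may vary with conditions, so stain a parallel batch infected with intron-containing 35S:GUS to see where delivery succeeds. If you need root expression, try Agrobacterium rhizogenes A4 or A8196, sampling one to two days after co-cultivation and confirming with the same reporter, or raise hairy roots.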